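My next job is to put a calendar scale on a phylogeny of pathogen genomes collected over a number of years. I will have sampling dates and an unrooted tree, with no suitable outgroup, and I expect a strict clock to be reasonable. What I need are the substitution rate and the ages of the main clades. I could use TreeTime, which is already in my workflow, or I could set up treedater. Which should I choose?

The unknown root decides this in favour of treedater. TreeTime would pick one by root-to-tip regression, and on simulated strict-clock trees from constant-size populations it misplaces the root often enough to fail diagnostics roughly 20-40% of the time. I could end up abandoning a sound clock model over that. For treedater, as for BactDating and LSD, the figure is about 5% or less. My real data need not match either number, so I will test my own fit.

If I knew the root, I would supply it and stay with TreeTime. Knowing the rate would not help in the same way.

I shouldn't assume that treedater's advantage lies in its root search alone, since the dating algorithm and implementation differ too. I will therefore let it do both the rooting and the dating. Afterwards I will run DiagnoDating's posterior predictive and residual checks, with residuals taken from pseudo-posterior trees. If I want to know whether the choice affects my clade ages, I will run TreeTime under both roots and compare dates and diagnostics.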